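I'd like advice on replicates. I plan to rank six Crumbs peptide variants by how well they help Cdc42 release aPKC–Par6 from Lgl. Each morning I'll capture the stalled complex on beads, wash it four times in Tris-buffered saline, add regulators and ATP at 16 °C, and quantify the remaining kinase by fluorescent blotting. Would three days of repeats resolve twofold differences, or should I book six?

Before booking, think about the washes that precede every measurement. Handling that removes one thing often removes another, and replication faithfully repeats the loss. When cells are harvested from heart tissue in serum-free culture, the protease probably strips the dish's adhesive coating too, and the tissue looks exhausted unless the coating is replaced.

Your isolation probably strips ADP from the kinase. Its slow exit seems to be the step that Cdc42 and Crumbs speed up, and washed complexes mostly skip it: ATP alone releases roughly four fifths within minutes. Strong and weak peptides would look alike even after six days.

Spend the first day restoring that step. Give the washed beads 10 µM ADP with 10 mM MgCl2, trying 10–15 minutes and leaving it in. At 16 °C, add regulators and immediately 100 µM ATP, then sample at 2.5, 5, 10 and 15 minutes. Loading should suppress release by ATP alone, and wild-type regulators should bring it back. Ranking variants this way is untested, so choose your replicate number from the scatter in pilot initial rates, and include ATP alone with and without loading for each preparation.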